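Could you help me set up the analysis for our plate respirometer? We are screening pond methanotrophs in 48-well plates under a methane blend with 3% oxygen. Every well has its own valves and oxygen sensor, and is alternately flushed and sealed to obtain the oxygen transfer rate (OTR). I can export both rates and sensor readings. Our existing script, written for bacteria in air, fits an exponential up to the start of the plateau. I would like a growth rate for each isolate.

First, end each fit where ln(OTR) stops being linear in time. The slope of that early stretch is your growth rate. At 3% oxygen, expect hours of gradual rounding before the plateau. Your script assumes a sharp corner, so it would include this shoulder and underestimate growth.

Second, examine the sensor readings for dips during sealing and a decline from cycle to cycle. A given uptake removes seven times the fraction of oxygen that it would in air, so the driving force for transfer can weaken appreciably as the culture grows. Estimate the fractional dip as OTR × liquid volume × sealed time × RT / (oxygen partial pressure × gas volume), using one well's dimensions and consistent units. Even a small dip does not ensure a sharp corner.

Third, run one isolate at three fills. If transfer is limiting, fuller wells should slow sooner and level off lower.

That check matters because this expectation comes from limited flask evidence. Headspace depletion is a likely contributor, but each isolate's oxygen affinity may also shape its shoulder.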